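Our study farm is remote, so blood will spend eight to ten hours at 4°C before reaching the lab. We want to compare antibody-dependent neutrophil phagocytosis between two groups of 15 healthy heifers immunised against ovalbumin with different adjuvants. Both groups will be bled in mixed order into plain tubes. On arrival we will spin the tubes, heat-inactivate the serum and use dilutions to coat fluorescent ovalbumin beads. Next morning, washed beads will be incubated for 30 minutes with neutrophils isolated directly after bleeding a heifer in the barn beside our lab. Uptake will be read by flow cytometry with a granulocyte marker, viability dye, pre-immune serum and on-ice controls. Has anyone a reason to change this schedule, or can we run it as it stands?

I first need to work out what actually waits eight to ten hours. Neutrophils would deteriorate over that time, but those in the farm blood are discarded with the clot. The cells doing the phagocytosis come fresh from the barn next morning. All I need from the travelling samples is antibody, and IgG survives for days in the cold, so ten hours plus a night uses little of that margin.

Could sitting on the clot alter the serum in other ways? Cold slows clotting, but hours are available for a process that normally takes under one. Some haemolysis and leakage from cells are possible. However, the serum is diluted and the beads washed, which should cut soluble carry-over by orders of magnitude before any neutrophil meets it. Complement might decay unevenly, but it is being heat-inactivated anyway. Mixed bleeding order also spreads the two-hour range in storage across both groups.

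Next I wonder about saturation. Strong responders could coat the beads fully and hide an adjuvant difference, but the dilutions let me compare the groups where uptake still depends on antibody concentration. Thirty minutes is enough for Fc-mediated uptake, which begins within minutes.

Will the cells run out? Thirty sera at, say, four dilutions in duplicate, with 100,000 cells per well, need 24 million neutrophils, or perhaps double that with controls. Cattle blood holds roughly two to three million per millilitre, so 100 mL should suffice even at half recovery. One donor can therefore serve both groups, keeping donor variation out of the comparison.

That leaves false uptake signals. Pre-immune serum measures background opsonisation, the on-ice control estimates surface binding, and the marker and viability dye exclude irrelevant and dead cells.

The delay falls on the stable component, while the fragile one is used fresh. I would run the schedule as it stands.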